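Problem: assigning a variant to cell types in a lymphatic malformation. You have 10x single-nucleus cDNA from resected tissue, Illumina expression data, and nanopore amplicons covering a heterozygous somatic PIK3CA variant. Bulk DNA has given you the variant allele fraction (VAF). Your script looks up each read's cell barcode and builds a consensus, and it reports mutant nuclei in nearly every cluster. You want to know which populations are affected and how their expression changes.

Diagnosis: Barcode matching can greatly overcall mutants, even with good consensuses. Chimeras and barcode or UMI errors are suspected but unproven causes. The mutant fraction should be near 2 × VAF × mean(1 − 0.5^n), where n is each genotyped nucleus's UMI count. A severalfold excess suggests artifacts.

Fix: List the barcode and UMI pairs that Illumina assigned to PIK3CA in retained nuclei. Genotype again using only nanopore reads matching those pairs, so that each molecule has separate evidence of existing. Identify carrier cell types from these strict calls alone, leaving thinly covered types unresolved.

Because this discards real molecules too, use your original permissive calls to compare mutant and reference-only expression, but only within carrier types. Confirm that strict calls give the same effect directions.

If it persists: Raise read and UMI support thresholds when calls still far exceed expectation or appear in independently verified negative cells. A merely unexpected lineage needs a DNA check, ideally in single nuclei, before you filter it away. Such expectations can be unsettled, as with microglia in cortical dysplasia, where labs disagree.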